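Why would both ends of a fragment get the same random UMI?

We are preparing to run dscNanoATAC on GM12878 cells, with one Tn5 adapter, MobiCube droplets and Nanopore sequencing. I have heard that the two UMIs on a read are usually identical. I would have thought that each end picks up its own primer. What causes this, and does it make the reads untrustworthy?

You heard correctly. In that system, about four of every five reads barcoded at both ends carry one UMI twice.

The likeliest explanation is self-copying. With a single adapter, the two ends of a strand are complementary, so they could pair briefly into a hairpin. The 3′ end could then extend across the strand's own barcode and UMI. Reads with different UMIs may arise when a second primer tags the other end. This account has not been proven, and matching alone doesn't show that the adapter design is responsible.

You can judge the reads without settling the cause, by looking at the insert. If it is followed by its reverse complement, it is an artifact whose ends are not two Tn5 insertions. If it aligns once, it is usable, and rejecting such reads for their UMIs would cost you around half of your retained data.

Apply your normal barcode and alignment filters, keep the matching reads that align once, and remove duplicates by cell barcode and mapping coordinates.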